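An immunologist would naturally assume that a mutation published as abolishing T-cell recognition will do so again. Yet the antigen-presenting molecule HLA-A2 can still stimulate some T cells after its K66A substitution, probably because their receptors grip elsewhere and need little stimulation. How thoroughly a mutation disables depends on its setting.

**Worked case**

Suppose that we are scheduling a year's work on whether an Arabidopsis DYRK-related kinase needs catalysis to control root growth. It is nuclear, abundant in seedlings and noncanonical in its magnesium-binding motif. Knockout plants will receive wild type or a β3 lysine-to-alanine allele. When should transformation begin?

The timetable rests on a defect established in other proteins, and such defects may transfer only partly. The lysine allele is the borrowed mutation, and roots, like T cells, may respond to whatever remains. The noncanonical motif raises that suspicion. Rescue could lead us, a year later, to declare catalysis unnecessary.

Schedule biochemistry first. One divergent DYRK keeps around half its activity after this change, and its strong dominant-negative effect is no guide, since much less active mutants can have none. Purify lysine, activation-loop and catalytic-aspartate variants. Measure equal amounts against wild type and a mock preparation under linear conditions, replicating enough to resolve twofold differences. Begin transformation once a well-behaved variant measures near background.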